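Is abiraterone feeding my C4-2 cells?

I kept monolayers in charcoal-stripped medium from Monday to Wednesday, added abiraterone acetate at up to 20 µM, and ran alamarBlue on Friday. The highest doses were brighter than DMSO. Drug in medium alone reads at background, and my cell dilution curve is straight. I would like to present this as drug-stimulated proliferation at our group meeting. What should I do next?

Count the cells or measure their DNA in matched wells at every dose before you call this proliferation. You will probably find no extra cells. After androgen deprivation, 48 hours of abiraterone acetate can brighten prostate monolayers dose-dependently even as DNA and ATP stay put or sag slightly. Enzalutamide can raise the signal too. Each cell seems to convert more dye, possibly through cytoplasmic reductases, though that explanation is unproven.

Your controls would miss this, since one has drug without cells and the other has cells without drug. The effect needs both together.

On the repeat, add ATP wells and check morphology. Take off the blanks, scale everything to DMSO in stripped medium, and work out R = relative fluorescence / relative DNA. Then 100 × (R − 1) tells you the percentage by which alamarBlue exaggerates cell number. Evidence across cell lines is sparse, so confirm it in independent runs of your own.

If R keeps landing above one, label your slide "increased reducing activity per unit DNA". Save "proliferation" for when DNA or counts go up.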